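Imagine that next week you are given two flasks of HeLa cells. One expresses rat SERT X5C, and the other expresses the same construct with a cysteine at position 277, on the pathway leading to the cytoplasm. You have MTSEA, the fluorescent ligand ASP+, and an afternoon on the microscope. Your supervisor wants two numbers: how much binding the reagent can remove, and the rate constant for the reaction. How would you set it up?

Use 25 micrograms per milliliter of digitonin, and measure binding at the membrane. That detergent dose matters more than anything else you will choose that afternoon.

You may be tempted to skip it, since MTSEA is considered membrane permeant. Experience at the bench, though, is that fifteen minutes on intact cells gives no detectable modification of this cysteine. Or you may try to be gentle and use 10 to 15 micrograms per milliliter. Then even 5 millimolar MTSEA takes away only about half the binding, and you tell your supervisor that modified transporter still binds. You would be wrong. Poorly permeabilized cells still hold unmodified transporter. At 25, inhibition is complete.

What does that cost you? Uptake is nearly gone, which is why you measure binding. You keep more than half of that signal.

Now for the procedure. Give the cells digitonin together with MTSEA, from 1 micromolar up to 5 millimolar, for five minutes at 22 degrees Celsius. Wash. Add 10 micromolar ASP+ for five minutes, wash three times quickly, and take your images. Measure the rim of each cell and leave out the interior. Subtract what you see with 10 micromolar fluoxetine, then normalize to cells that had the same digitonin and no MTSEA.

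Do all of this with cells from your other flask as well. The parent will show some inhibition, but a few hundred times more slowly, and that gap ties the fast reaction to Cys277.

For the rate constant, divide the natural log of two by the product of 300 seconds and the molar IC50. Only compare rates obtained at the same digitonin dose.

In another cell line you would try your current dose and two higher ones before believing a partial effect. For these two flasks, the dose is established, so make up your solutions at 25.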